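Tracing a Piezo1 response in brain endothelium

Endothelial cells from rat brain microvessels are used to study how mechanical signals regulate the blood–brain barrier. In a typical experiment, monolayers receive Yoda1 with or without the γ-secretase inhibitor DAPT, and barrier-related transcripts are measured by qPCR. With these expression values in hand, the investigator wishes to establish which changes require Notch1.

The proposed route leads from cation entry through ADAM10 and γ-secretase to Notch1 cleavage. DAPT can affect both ends, since at 10 µM it may diminish Yoda1-evoked calcium entry by about 30%. Losing a quarter or a third of an induction is consequently ambiguous, even when cleavage is abolished and basal expression is steady. Near-total loss is harder to explain through calcium.

First, cross vehicle and Yoda1 with vehicle and each inhibitor. Assay cleaved Notch1 at 30 minutes and RNA at two hours, with Hes1, Hey1 and Dll4 as positive controls. Normalise everything to the shared vehicle group, because inhibitors can push basal cleavage too near background for reliable fold changes.

Second, measure calcium under identical dosing and timing. Load parallel wells with 2 µM fura-2-AM for one hour, wash for 30 minutes, record a 60-second baseline and add Yoda1. Integrate the baseline-subtracted 340/380 ratio across a fixed window including the sustained response, and subtract the corresponding control without Yoda1:

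Fractional loss = 1 − (area with inhibitor / area with vehicle).

Third, inhibit ADAM10 with 5 µM GI254023X, which can suppress cleavage without detectably altering entry. A dose of 0.5 µM also inhibits cleavage. Both proteases have other substrates, so add Notch1 knockdown and check its calcium response too.

Fourth, if calcium falls, avoid subtracting percentages, because transcription need not track calcium linearly. A reasonable but unvalidated control is to lower Yoda1 until calcium matches the DAPT condition, then compare induction.

Finally, infer dependence when calcium-sparing interventions also reduce the response. If they block cleavage but only DAPT reduces induction, suspect the upstream effect. Report a modest DAPT effect alone as possibly reflecting reduced entry.

The 30% figure rests on sparse evidence from one human cell type. It may vary with cells, dose, pre-incubation or shear, so it cannot replace local measurement. It does not establish a problem when ligand activates Notch directly.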